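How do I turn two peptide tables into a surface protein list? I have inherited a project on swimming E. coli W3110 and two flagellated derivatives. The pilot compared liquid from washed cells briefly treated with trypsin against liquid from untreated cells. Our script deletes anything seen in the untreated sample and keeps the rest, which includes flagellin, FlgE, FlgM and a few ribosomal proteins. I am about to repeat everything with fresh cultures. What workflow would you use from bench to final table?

Classify every hit as surface-anchored, secreted or cytoplasmic before your script compares anything. Deleting control hits removes secreted proteins only if they show up in the control, and after washing and a short incubation they often may not. Trypsin itself can change their release or recovery. That is how soluble FlgM can end up beside true structural proteins such as flagellin and FlgE.

For the repeat, I would work in this order.

1. Split washed, mid-log cells in PBS. Give one portion 2 µg/mL trypsin for 15 minutes at 37°C as a starting condition, and incubate the other without it.
2. Clear out the cells, add fresh trypsin to both supernatants, and digest for about 20 hours. Expect somewhat more peptides from treated samples, up to roughly double. FlgM may still be missing from the control, but poor digestion is then an unlikely reason.
3. Apply the three location labels, then compare. Put trypsin-only anchored proteins in the surface table. Put trypsin-only secreted proteins in a second table headed "protease-dependent recovery".
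4. Use ribosomal proteins and elongation factor Tu to judge lysis in each strain, with and without enzyme. If FlgM is strong where these are weak, or absent where they are abundant, leakage is a poor explanation.
5. If you need the cause, try three checks that have yet to be validated for this purpose. Intact protein spiked in before cell removal measures handling loss, inactivated trypsin tests the need for cleavage, and pellet and supernatant immunoblots follow release. Increased export, freed cell-associated protein and better peptide recovery all remain possible.

Do not call a region buried merely because it gives no peptides, since even exposed parts of flagellin may resist trypsin.

This expectation comes from limited Salmonella evidence and the similar export machinery of E. coli, so check it across your own cultures. It requires working flagellar export, and controls can fill up if you incubate for long periods or concentrate spent medium.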